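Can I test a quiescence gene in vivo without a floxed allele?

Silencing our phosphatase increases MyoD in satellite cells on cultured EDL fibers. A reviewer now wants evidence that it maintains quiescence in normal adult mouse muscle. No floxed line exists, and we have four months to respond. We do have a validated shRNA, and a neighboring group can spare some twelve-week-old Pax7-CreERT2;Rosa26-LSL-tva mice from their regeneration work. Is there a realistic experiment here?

Yes, borrow the mice. RCAS often gets ruled out because it infects dividing cells best, yet repeated systemic dosing can give scorable knockdown in uninjured muscle. Skip any injury step in your neighbors' protocol, as it would activate your controls too.

Put your hairpin and a scrambled version into RCASBP(A) under U6, with CMV-mherry's usual role of marking infected cells filled by CMV-driven mCherry. Inject concentrated stock by tail vein on days 3, 4 and 5 after tamoxifen. Verify that a subset has no fluorescent fibers at 72 hours, then harvest three weeks after the final injection and fix promptly.

Stain for laminin plus Pax7 or MyoD. Expect fluorescent single cells in controls to be above 95% Pax7+ and below 5% MyoD+. A higher MyoD+ fraction and more fluorescent fibers per fluorescent single cell would support your claim for the transduced cells.

The track record is short and uneven across labs. Spend the first month measuring what share of Pax7+ cells you can label, with TVA-negative mice for background and EdU during injections to reveal any preference for cycling cells.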